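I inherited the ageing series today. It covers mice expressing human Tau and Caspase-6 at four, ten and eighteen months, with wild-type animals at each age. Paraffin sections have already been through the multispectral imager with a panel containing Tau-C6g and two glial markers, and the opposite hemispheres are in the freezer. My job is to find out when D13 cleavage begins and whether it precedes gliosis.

Ordinarily I would take the earliest staining as onset, but Tau-C6g lights up paraffin mouse sections that lack its epitope, and spectral unmixing cannot correct that. I need denaturing blots. My standard will be 200 ng recombinant human Tau cut with 330 ng active Caspase-6 at 37°C for one and four hours. Once that shows up, I'll trust Tau-sized bands missing from wild-type brain and uncut standard. Blank young samples won't date onset, though, because cleaved brain Tau can stay invisible. With so little validation available, I'll check detection using deliberately digested lysate.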